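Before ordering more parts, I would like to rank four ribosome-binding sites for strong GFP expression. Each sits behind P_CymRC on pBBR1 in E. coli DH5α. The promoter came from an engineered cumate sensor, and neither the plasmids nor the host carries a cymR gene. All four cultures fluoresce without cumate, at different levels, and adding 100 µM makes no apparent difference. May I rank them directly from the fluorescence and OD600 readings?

You may rank them directly. Fluorescence without cumate would deserve investigation if the promoter were supposed to be held off by CymR^AM. That repressor's S110G and A171V changes make pBBR1 circuits leakier and less broadly titratable, and restoring the two wild-type residues tightens them. Your cells contain no CymR of any kind. P_CymRC therefore acts as a constitutive promoter, and cumate has no repression to relieve. What you see is the expected behavior.

Use the cultures without cumate and compute (fluorescence − blank fluorescence)/(OD600 − blank OD600) for each. Compare them at a similar stage of growth, with one gain setting and all readings within the detector's linear range. A strain without GFP will show how much signal comes from the cells themselves.

Average independent cultures for each ribosome-binding site and order the means, treating any that you cannot distinguish from replicate variation as tied. Choose the brightest construct that still grows well.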